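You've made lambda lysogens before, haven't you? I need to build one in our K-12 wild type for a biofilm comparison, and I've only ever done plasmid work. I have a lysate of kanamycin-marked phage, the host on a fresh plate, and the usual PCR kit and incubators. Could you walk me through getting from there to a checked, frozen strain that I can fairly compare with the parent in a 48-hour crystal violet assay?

I haven't done bench work myself, but the method is standard and takes about a week. First check your phage's genotype: it must be integration proficient, and cI857 means working at 30 °C throughout, including the assay.

1. Grow the host in LB with 0.2% maltose and 10 mM magnesium sulfate to an OD600 of about 0.5.
2. Mix 100 µl of cells with phage at roughly one per cell, or try tenfold dilutions if the titre is unknown. Leave for 20 minutes, add 1 ml LB, and shake for an hour.
3. Plate on kanamycin at 25 to 50 µg/ml, alongside cells-only and lysate-only controls.
4. Restreak six colonies twice to remove free phage.
5. Confirm integration by PCR across a host and prophage junction, with the parent as a negative control. Use a published three-primer attachment site assay to exclude tandem prophages, which are common.
6. Freeze three independent single-copy lysogens and the parent in 15% glycerol at −80 °C.

If you get no colonies, spot the lysate on a host lawn and streak from the turbid centre onto kanamycin. No clearing suggests dead phage or a resistant host.

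For the biofilm assay, omit kanamycin, match starting densities, avoid edge wells, and read OD600 before staining to account for growth. Run all three lysogens on three separate days, keeping them apart from parent wells, since released phage can infect the parent.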